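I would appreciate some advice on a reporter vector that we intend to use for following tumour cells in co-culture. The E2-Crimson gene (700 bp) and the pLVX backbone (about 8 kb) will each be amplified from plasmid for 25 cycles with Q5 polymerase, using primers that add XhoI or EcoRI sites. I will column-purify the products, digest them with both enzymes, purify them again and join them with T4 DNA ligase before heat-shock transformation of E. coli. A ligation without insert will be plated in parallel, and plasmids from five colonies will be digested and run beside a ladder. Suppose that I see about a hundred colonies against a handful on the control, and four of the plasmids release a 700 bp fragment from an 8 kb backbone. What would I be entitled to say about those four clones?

The first thing I would consider is what the columns let through. They retain template plasmid along with PCR product, and you have no DpnI step. Surviving pLVX template would, however, appear on the no-insert plate, which has only a handful of colonies. The E2-Crimson donor escapes that control, but to fool you it would have to survive digestion or religate, share the antibiotic resistance, and give the same 8 kb and 700 bp fragments. That is unlikely unless the donor is itself a very similar vector.

The other consideration is that both pieces have been copied by PCR. Q5 errors should affect only a minority of clones, roughly a tenth or fewer across the whole plasmid and around one percent within the insert. The repeated LTRs can also recombine during amplification or growth in E. coli, but that usually removes kilobases, which your 8 kb band argues against. Small changes would be invisible on the gel.

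You would be entitled to say that the four clones have the expected restriction pattern and are very probably pLVX carrying E2-Crimson. Both sites have been regenerated, and the two different ends should fix the orientation as designed. You could not yet call them sequence-verified or functional. Send one or two for whole-plasmid sequencing, since the backbone was amplified too, and check far-red fluorescence in transduced cells before starting the co-cultures.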